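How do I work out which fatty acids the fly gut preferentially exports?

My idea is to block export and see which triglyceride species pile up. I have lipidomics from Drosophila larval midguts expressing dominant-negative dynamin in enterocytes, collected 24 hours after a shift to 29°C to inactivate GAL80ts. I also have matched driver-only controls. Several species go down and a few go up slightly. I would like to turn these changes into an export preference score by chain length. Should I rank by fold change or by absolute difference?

Each of your values is what remains after uptake and synthesis have added lipid and export and consumption have removed it. Your score assumes that export is the main thing that changed, which is doubtful at 24 hours.

With dynamin blocked, droplets accumulate within 3 to 6 hours and are then strongly reduced by 24. Uptake may fail as well, although this has not been tested. Your falling species could therefore reflect reduced supply, and neither ranking would fix that.

Collect new guts at about 6 hours. The timing comes from qualitative images of second instars, so ideally stain your own larvae at 0, 3, 6, 9, 12 and 24 hours and choose the earliest loading that resembles lipophorin knockdown. Use prewarmed food, stagger the shifts to equalise induction, shift controls identically and confirm droplets in siblings.

Then normalise to polar lipid, subtract the control value for each species and compare its share of the excess with its share in controls. Treat enriched species as candidates, since retention alone does not prove preferential export.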